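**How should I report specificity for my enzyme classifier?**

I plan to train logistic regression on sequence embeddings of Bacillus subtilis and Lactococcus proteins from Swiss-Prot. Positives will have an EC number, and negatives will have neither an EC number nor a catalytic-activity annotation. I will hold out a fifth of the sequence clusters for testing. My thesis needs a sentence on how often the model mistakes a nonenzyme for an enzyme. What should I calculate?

Most people would divide the flagged negatives by all held-out negatives and call that the error rate. But your filter only establishes that an annotation is missing. Among well-annotated microbial Swiss-Prot proteins chosen this way, only about 60% have support for a noncatalytic role. Roughly 5% have explicit catalytic annotations in current records, another 10% have suggestive ones, and the rest are uncertain. Requiring an annotation score of 4 or 5 won't help, since that measures completeness and does not certify inactivity.

Grade the negatives before interpreting the rate.

1. Hide the predictions. For every held-out negative, retrieve the current name, family, EC and reaction annotations, catalytic Gene Ontology terms and caution statements.
2. Write ordered rules that screen for inhibitors, pseudoenzymes and noncatalytic subunits, which can have enzyme-like names.
3. Assign "enzyme" for explicit catalytic annotations and "likely enzyme" where a name, family or tentative annotation strongly suggests catalysis. Assign "nonenzyme" for a supported noncatalytic role without catalytic evidence, and "uncertain" for insufficient or conflicting evidence.
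4. Bring back the predictions and report each grade's size and mean enzyme probability. Expect the lowest mean in the nonenzyme grade and the highest in the enzyme grade.
5. Calculate the fraction flagged among all negatives, then again with both enzyme grades removed from numerator and denominator.

A material drop means your rate depends on doubtful labels. The lower figure is not a corrected rate, because the grades rest on annotations, and an inactive relative of an enzyme could fool both the records and the model. Don't subtract my percentages either, as they can exceed everything your model flags.

In the thesis, call your figure "positive calls among proteins lacking enzyme annotation", and put the grade table and both fractions beside it.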